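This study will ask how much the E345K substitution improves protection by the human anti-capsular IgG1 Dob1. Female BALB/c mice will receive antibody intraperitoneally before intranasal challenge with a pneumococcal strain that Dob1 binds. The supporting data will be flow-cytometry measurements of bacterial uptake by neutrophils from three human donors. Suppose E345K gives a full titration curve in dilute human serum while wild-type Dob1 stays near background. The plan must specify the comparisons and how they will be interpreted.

Wild-type Dob1 will be analyzed as an active treatment. Although it looks nearly inactive in dilute human serum, it drives phagocytosis in mouse serum and protects female BALB/c mice, so the screen overstates the benefit of E345K in this model.

**Screening.** Fluorescent bacteria will be opsonized for 20 minutes at 37°C with twofold antibody dilutions in 2.5% IgG/IgM-depleted human serum. Neutrophils will be added at one per ten bacteria and shaken for 30 minutes at 37°C before cytometry. Findings will be confirmed in 5% normal serum.

**Serum comparison.** Before animal numbers are set, both antibodies will be titrated against the challenge strain in human and female BALB/c serum, at 2.5% and 10%, with the same neutrophils. Controls will be no antibody, irrelevant IgG and heat-inactivated serum. We will compare raw fluorescence. A narrower gap in mouse serum or at 10% will lower the advantage assumed for sample size. If neither antibody works in mouse serum, we will verify its complement activity and retain both candidates.

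**Animal groups.** Regardless of those results, mice will be randomized to buffer, 100 µg of E345K, 100 µg of wild type or 300 µg of wild type, given 3 hours before challenge. Outcomes will be bacteremia at 24 hours and survival through day 7.

**Comparisons.** The equal-dose comparison will estimate the mutant's advantage. Each wild-type group will be compared with buffer, and the 300 µg group with E345K, all with confidence intervals. Similar protection in that last comparison will indicate only a roughly threefold potency difference.

**Interpretation.** Uptake lost on heating will be attributed to complement by the usual inference. We will not assign protection to greater activity in mouse serum, because undiluted complement, Fc receptors, and liver and spleen clearance could also explain it. The reported benefit of E345K will rest on the mouse results at both wild-type doses.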